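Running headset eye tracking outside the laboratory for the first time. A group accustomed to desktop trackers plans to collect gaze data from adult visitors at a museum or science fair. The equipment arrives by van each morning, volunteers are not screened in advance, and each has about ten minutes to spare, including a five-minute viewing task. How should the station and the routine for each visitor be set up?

Set up one seated station per headset, ideally with two staff: one handles consent and the queue while the other fits and records. Unlike desktop tracking, head movement is fine, but headset slippage spoils calibration, so fit deserves most of your attention.

Choose a spot about two metres square, near power and away from sunlight, which disrupts tracking and can burn the displays through the lenses. Rope it off, tape down cables and mirror the view to an operator screen. Carry the kit in padded cases with spare cables. Allow 45 minutes each morning to let cold lenses warm up so they fog less, redo the room setup, and record and open a test file.

For each visitor, I would budget as follows:

- Spend 90 seconds on consent and an ID, with information sheets handed out in the queue. Note age, eyewear and eye conditions, and ask about photosensitive epilepsy and motion sickness.
- Take two minutes to fit, adjust lens spacing, calibrate and validate on five targets. Keep contact lenses in, and glasses on if they fit. If your headset has rubber light-blocking flaps at the bottom, like the Vive Pro Eye, fold them down as it goes on, since glasses can push them over the tracker's illuminators. Mean error below about two degrees is reasonable for large regions of interest.
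- Run the five-minute task, with standard instructions and no artificial locomotion.
- Use the remainder to repeat the validation, confirm the file has saved and clean the wipeable face cushion.

If calibration fails, check headset position and any flaps first, then smudged or fogged lenses, then glasses reflections or mascara. A live eye image, if available, quickly separates these. After two failures, let the visitor enjoy the task as a demonstration and log the reason. Plan to recruit perhaps a quarter more people than you need, revising that after the first day.

Rehearse beforehand with ten untrained colleagues and a stopwatch, with everything running offline, and back up at lunch and closing. Include glasses wearers in the rehearsal, since their data tend to be less accurate even with a good fit. Turn the operator screen away from the queue, since previewing the stimuli changes where people look.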